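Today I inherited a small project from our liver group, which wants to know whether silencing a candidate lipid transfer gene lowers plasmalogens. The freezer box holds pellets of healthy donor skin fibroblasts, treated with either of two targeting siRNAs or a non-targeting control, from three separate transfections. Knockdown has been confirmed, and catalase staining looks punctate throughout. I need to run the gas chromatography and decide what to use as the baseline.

The usual approach is to treat the non-targeting control as normal, and its weakness is that some cells are deficient before anyone touches them. The SV40 large T hepatocyte line IHH has no detectable PEX7, so it fails to import PTS2 enzymes and is poor in both plasmalogens and α-oxidation. Catalase and β-oxidation miss this, and it takes a separate PTS2 marker to see the import failure. HepG2 serves for PTS2 import and α-oxidation, but can also be very low in plasmalogens, so each stock needs measuring.

These pellets, however, are healthy skin fibroblasts, the very reference I would measure those lines against. The baseline is sound, and I can proceed as planned.

I will methanolyse all the pellets in one batch and divide each C16:0 and C18:0 dimethylacetal peak by its matching fatty acid methyl ester. Then I will compare each knockdown with the control from the same transfection. A consistent fall with both siRNAs would support a role for the gene in maintaining plasmalogens.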